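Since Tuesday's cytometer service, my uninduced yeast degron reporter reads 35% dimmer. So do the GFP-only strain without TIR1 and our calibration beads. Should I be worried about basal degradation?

No, this points to the cytometer. Beads cannot degrade your reporter, and the strain without TIR1 fell by the same amount, so the service most likely changed the detector gain, laser power or alignment.

To get back to comparable numbers:

1. Check that your saved voltages, filters and thresholds were restored, and ask the facility what was adjusted.
2. Run the routine bead QC. If it passes and the peaks are as tight as before, adjust the GFP detector until the beads reach their old median, or keep the new settings as your baseline. Broader peaks or a failed QC are a reason to call the engineer back.
3. Compare data across Tuesday using bead-normalised values, or the ratio of reporter to GFP-only strain after subtracting autofluorescence. With both down 35%, that ratio should be unchanged.

Recheck any fixed gates and make sure your induced samples still resolve from unlabelled cells, then carry on.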